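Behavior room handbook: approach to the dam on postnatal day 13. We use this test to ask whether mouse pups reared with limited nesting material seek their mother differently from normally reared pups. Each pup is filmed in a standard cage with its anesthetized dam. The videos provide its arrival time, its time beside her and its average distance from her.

1. Save 30 cc of the litter's own soiled bedding per trial, matching location and days since cage change. Plan early, because sparsely furnished cages may provide little.
2. Combine each portion with 100 cc of clean corncob. This step matters most. With clean bedding alone, most pups may freeze despite the dam's scent, and fear could be mistaken for weak attachment.
3. Distribute the mixture evenly, because patches could lure pups away from her.
4. Keep dam placement and the starting end constant, and film for five minutes, so that trials are comparable. Warm the dam and waiting pups, since both chill easily.
5. Empty, wash and dry the cage between pups to remove trails. Always refill with the same litter's mixture to restore familiarity.
6. Pilot with normally reared pups from several litters, because the recipe has had little validation. If they stay still, adjust the bedding before the duration.
7. Record immobility separately and censor nonarrivals, since those pups might have approached later. Test several pups per litter and model litter, since siblings vary but are not independent.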